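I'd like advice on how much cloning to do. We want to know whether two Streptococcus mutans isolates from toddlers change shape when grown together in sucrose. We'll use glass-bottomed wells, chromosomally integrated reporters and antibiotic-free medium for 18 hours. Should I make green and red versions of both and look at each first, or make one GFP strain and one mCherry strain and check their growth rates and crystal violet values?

Most people would worry about plasmid loss without selection, but your reporters are in the chromosome.

I'd look instead at the shorter route's assumption that a tag which leaves one property alone leaves the others alone too. A check only vouches for what it measures, and when each subject has just one tag, undetected side effects look like the subject's own character. You would be checking quantity and drawing conclusions about shape. If a natural lawn former were already clumped by its construct, you could miss clumping induced by its partner and conclude that mixing does nothing.

An mCherry construct can indeed make one clinical S. mutans isolate aggregate, even though another keeps its architecture. The evidence is slight and comes from labeling with plasmids, and the protein itself may not be responsible, so whether your integrated reporters do the same needs testing. Crystal violet is poor reassurance, since even a roughly twofold change in confocal volume can escape it.

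So make all four. Grow each by itself, with both parents alongside, in three or more independent experiments. Use a counterstain distinct from both reporters and collect at least five stacks per sample. Drop any version that repeatedly departs from its parent beyond replicate variation, even a green one. Then grow an acceptable pair alone and mixed 1:1 at the same total inoculum, comparing each isolate in the mixture with the identically labeled strain on its own.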